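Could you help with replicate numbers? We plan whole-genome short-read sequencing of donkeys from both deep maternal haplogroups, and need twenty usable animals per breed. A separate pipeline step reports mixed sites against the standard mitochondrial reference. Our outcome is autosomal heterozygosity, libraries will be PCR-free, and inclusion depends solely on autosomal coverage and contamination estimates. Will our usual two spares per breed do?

Your report scores unlike groups against a common standard, so an unrelated trait could make one look bad. Lung cultures can likewise seem slow at transporting particles, possibly just because deeper liquid covers them. Indeed, donkeys from the non-reference haplogroup will probably show inflated mixed-site counts despite strict filters. Anyone comparing those counts, or rejecting samples by them, would first need to remap each animal to its own lineage.

To cost you replicates, though, that number would have to influence who stays in. Your inclusion rules and your outcome are both autosomal, and the separate mitochondrial step feeds neither. However high its counts go, you lose no animals. Keep your usual two spares, sequence twenty-two per breed, and run the pipeline unchanged.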